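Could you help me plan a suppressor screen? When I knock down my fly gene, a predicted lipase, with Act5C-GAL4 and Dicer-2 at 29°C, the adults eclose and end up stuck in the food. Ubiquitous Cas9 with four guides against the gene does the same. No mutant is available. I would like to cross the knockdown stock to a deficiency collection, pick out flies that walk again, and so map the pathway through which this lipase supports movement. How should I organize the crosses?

First test a null, or you may spend months mapping suppressors of an artifact. Many unrelated insults immobilize flies, so RNAi and somatic CRISPR can agree even when the gene is dispensable.

Cross your guides to nos-GAL4 with UAS-Cas9, sequence two independent frameshifting deletions of essential coding sequence, and score trans-heterozygotes at 29°C. If they get stuck too, add a rescue and start screening. If they walk normally, run each reagent in null and wild-type backgrounds. Genetic compensation predicts that nulls are protected, whereas persistent immobility marks that reagent's effect as an artifact.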